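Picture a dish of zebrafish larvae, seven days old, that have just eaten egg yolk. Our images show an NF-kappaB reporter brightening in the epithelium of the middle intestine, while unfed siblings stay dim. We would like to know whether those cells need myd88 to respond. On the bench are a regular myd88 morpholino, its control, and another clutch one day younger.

Let those younger fish swallow the reagent. Give them 20 micromolar morpholino, or control, in their water for 24 hours, then leave it in throughout the yolk challenge. An egg injection would be largely spent by then. Won't endosomes trap the oligo? Not all of it. The pinocytic enterocytes of the middle intestine admit enough for a partial knockdown that can change a response, with no carrier and no gavage. Only that segment takes it up, so read your reporter there. Experience with this is limited, so confirm depletion in those cells.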